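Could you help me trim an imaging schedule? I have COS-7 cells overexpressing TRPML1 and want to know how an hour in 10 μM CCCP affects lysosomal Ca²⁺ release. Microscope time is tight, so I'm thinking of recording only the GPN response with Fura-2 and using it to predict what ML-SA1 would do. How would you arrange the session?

Keep time for ML-SA1, because your prediction would point the wrong way. Under these conditions the GPN response goes down and the ML-SA1 peak goes up, most likely through oxidative sensitization of the channel.

Split both vehicle and CCCP groups into sister coverslips, one per probe, so neither probe spends the other's Ca²⁺. Record in Ca²⁺-free solution containing 1 mM EGTA. Don't call the taller agonist peak a larger store, or claim TRPML1 leakage from the mismatch alone. Book all four conditions and present the two responses side by side.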